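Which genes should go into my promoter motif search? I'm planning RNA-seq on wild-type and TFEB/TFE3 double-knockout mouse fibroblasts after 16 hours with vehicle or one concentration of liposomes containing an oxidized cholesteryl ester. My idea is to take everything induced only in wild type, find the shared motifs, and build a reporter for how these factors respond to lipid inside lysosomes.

Your list will only serve if both lines contain the lipid. These knockouts can finish such a treatment without measurable cholesterol gain, and whether entry is poor or removal quick, your filter would then collect genes that merely lacked a stimulus. Not every lab finds the same uptake behavior, so run a pilot measuring cholesterol per milligram of protein, treated minus vehicle, at 16 hours. Should the knockout fall short, titrate it upward and wild type downward in search of equal gains. Build the motif list only from samples whose gains match.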